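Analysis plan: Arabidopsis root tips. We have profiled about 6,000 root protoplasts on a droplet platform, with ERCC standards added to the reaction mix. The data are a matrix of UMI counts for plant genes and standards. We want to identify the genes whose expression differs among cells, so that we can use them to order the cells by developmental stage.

The customary first move is to fit variance = μ + φμ² to the ERCCs, where μ is the mean count. We will avoid this because spike-ins can be far noisier than endogenous transcripts, which are almost Poisson in droplets of identical RNA once depth is accounted for. An unwarranted φ of 0.1 doubles the baseline at ten UMIs per cell, hiding developmental genes. Fitting the plant genes would absorb biology too.

We will discard the ERCC rows, then total each protoplast's counts, N_i. For a gene with counts k_i across n cells, we will calculate M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1), without logarithms. Technical noise predicts V = M. Genes will be ranked by V/M, with a false discovery cutoff from repeated Poisson(N_i × M) simulations.

Support for this baseline is limited, and laboratories disagree. We will therefore confirm that weak genes follow V = M on logarithmic axes, and that encapsulated bulk root RNA does so almost throughout. That control cannot reveal uneven protoplast lysis.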